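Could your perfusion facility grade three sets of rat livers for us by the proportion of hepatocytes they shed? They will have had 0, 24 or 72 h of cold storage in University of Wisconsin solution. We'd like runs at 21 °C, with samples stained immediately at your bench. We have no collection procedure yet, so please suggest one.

Cells deteriorating in transit is the commonest concern, but staining on the spot removes it. The larger issue is that you are comparing mild and extreme damage through an output that changes during the run. In that circumstance the collection window can decide the order of the groups, since each may give up its countable cells at a different stage.

Were we to take the first effluent, your 72 h set could show only about an eighth of the hepatocyte share of your 24 h set, and seem better preserved. The reason is uncertain, though lysis in storage or slow detachment may contribute.

We suggest grading on everything accumulated during recirculation, so that the late hepatocytes from the worst livers are included. We would lead off the first 100 ml, recirculate about 400 ml for exactly three hours at fixed pressure limits, and sample the mixed perfusate ahead of any rinse. You would receive both hepatocyte percentages and absolute counts for each group.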